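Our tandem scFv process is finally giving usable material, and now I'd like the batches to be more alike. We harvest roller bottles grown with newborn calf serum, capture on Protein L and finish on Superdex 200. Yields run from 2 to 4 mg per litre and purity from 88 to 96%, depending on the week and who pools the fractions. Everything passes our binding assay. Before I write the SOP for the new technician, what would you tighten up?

I would fix the pooling rule first, since it probably explains much of the purity spread. Keep the Superdex load below about 2% of column volume, with fixed flow and fraction size. Start by pooling monomer fractions above half the peak height, excluding the dimer shoulder, where albumin bound to product can run. Check that rule against your best runs.

Next, look at the serum. Newborn calf serum carries substantial, variable IgG, and some can come through Protein L despite the binding tables. Assay your eluate by bovine IgG ELISA. If it is significant, move to serum-free production or ultra-low IgG fetal serum, or add Protein G before Superdex. It binds the IgG while your Fc-free product flows through, but check recovery. Reserve one lot of any serum you use.

Bovine kappa chains of about 50 kDa may also coelute with your monomer, even in a symmetrical peak. Before pooling, run about 500 ng per fraction on a silver-stained, non-reduced 8% gel to separate them from product. On reduction, kappa dimers should drop to 25 kDa.

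For yield, specify passage range, seeding density, medium volume, roller speed and harvest day. Measuring the harvest titre will separate culture variation from purification losses. Also fix the column load, wash volume and cleaning, and elute straight into neutralising buffer.

Finally, set release limits, such as 95% purity by non-reduced gel, 95% monomer by analytical size exclusion, and an EC50 within twofold of a frozen reference batch, since a pass/fail assay can hide differences. Include an annotated chromatogram and have the technician trial the draft.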